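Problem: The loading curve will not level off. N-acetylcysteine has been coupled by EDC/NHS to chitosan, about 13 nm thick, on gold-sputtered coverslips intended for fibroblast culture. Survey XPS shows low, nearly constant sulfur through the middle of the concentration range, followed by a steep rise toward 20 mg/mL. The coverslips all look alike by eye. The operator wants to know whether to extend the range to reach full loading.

**Likely cause:** The late rise may mark coating loss. Concentrated thiol is thought to dislodge adsorbed chitosan and attach to the exposed metal, so adding more would make matters worse.

**Diagnosis:** Verify that the finished reaction mixture is close to pH 6.5, to exclude dissolution by acid. Then plot dry ellipsometric thickness and Au 4f percentage against concentration. Sound films typically show a few tenths of a percent gold at most. Detachment begins where gold climbs and thickness drops below a buffer-only coverslip. Do not judge against an EDC/NHS-only coverslip alone, because adducts thicken it.

**Remedy:** Exclude every condition with film loss, plus any with gold thiolate at 162 eV in a high-resolution sulfur scan. A thinned film fails even without thiolate, which becomes detectable later. Scale the remaining sulfur totals by their 164 eV area fractions and adopt the lowest concentration on that plateau. About 4 mg/mL is a starting guess with limited support, so check it on replicates.

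**Confirmation:** Incubate the selected coating under culture conditions, then remeasure thickness and thiol.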